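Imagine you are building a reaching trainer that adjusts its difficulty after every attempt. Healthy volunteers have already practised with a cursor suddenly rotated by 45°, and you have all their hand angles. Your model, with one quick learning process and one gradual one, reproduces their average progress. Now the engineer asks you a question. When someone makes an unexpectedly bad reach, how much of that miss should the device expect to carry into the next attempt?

That depends on where the miss came from. A disturbed plan lingers. An execution slip provokes a correction the other way. Fit both with constant variances and you risk blaming execution too often, so your device underestimates carryover during early learning. Your average curve will give no warning.

The quick process appears to grow noisier with its own size, x_f. So write its planning variance as s² + κ²x_f², leaving s² for the gradual process and σ² for execution. Fit each person by Kalman-filter likelihood, with execution noise entering both the reach and the update. For x_f², use the predicted mean squared plus its variance.

Should you believe this? The evidence is still thin. Set κ to zero and try two competitors: constant execution variance, and σ² + λ²(previous error)². AIC may be nearly tied, so subtract the noise-free trajectories and plot group-average lag-one autocovariance in 21-trial windows. Do likewise for simulations from each model. Growing planning noise pushes that curve up after the rotation, and growing execution noise pulls it down. Give your engineer the filter whose simulations match.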